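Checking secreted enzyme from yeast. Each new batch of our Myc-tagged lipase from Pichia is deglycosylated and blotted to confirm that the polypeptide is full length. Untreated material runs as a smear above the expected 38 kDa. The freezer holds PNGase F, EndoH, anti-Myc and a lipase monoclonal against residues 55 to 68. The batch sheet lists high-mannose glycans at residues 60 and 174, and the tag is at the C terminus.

1. Note on the blot record that site 60 falls inside the monoclonal's epitope. PNGase F replaces the glycosylated asparagine with negatively charged aspartate, so a good batch could give a blank lane. Neither glycan independence nor a contact map rules this out.
2. Use EndoH for the routine check, once you have confirmed that the antibody detects its product. It cleaves high-mannose glycans while leaving the asparagine and one sugar.
3. Stain a gel of every digest beside enzyme-only lanes. This shows recovery and prevents PNGase F, near 35 kDa, from being mistaken for lipase.
4. Probe a duplicate blot for Myc, because the tag is far from both sites.
5. Never reject a batch on a blank PNGase F lane alone. Positive stain and Myc results indicate lost recognition. Two blank blots call for a transfer check, and a missing stained band as well suggests protein loss.
6. If the cause must be documented, compare binding to epitope peptides with asparagine or aspartate at 60. Evidence for the effect is limited, and its mechanism is unconfirmed.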